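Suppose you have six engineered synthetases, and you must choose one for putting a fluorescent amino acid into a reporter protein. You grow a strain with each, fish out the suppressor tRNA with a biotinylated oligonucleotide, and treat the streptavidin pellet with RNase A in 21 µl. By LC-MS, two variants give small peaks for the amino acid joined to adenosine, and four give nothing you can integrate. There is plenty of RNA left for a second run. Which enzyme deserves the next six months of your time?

Most people would repeat the run with twice the beads, but that can throw away nearly two thirds of the signal. If there was already room for all the probe, you catch little more tRNA, and you recover less product from the crowded digest, possibly because the RNase works less well. Useful variants could then look dead.

So work out the pellet first. Multiply picomoles of probe by 1.25 and divide by the rated oligonucleotide capacity. With 600 pmol and beads binding 1,500 pmol/mg, you get 0.5 mg. To lift those faint peaks, spend your spare RNA, going perhaps from 250 to 500 µg for every strain. Expect a useful gain, though probably less than double.

This advice rests on little evidence across beads and tRNAs, so check it with RNA from one positive strain. Run half, once, and twice your calculated mass in triplicate, and adopt the lowest that gives close to the best signal. Then rank all six enzymes at that mass and at equal RNA input.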